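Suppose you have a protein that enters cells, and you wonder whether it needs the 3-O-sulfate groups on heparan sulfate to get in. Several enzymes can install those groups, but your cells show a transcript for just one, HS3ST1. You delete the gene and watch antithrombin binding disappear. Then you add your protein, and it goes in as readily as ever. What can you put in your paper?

You can say that entry does not require the antithrombin-binding sites made by HS3ST1. You cannot yet say anything broader. Antithrombin is selective among 3-O-sulfated motifs, and failing to find an RNA does not establish that a sugar modification is missing. Your two reassuring controls can therefore be blind to the same structures. You might have removed only a quarter or so of the total. The evidence behind that figure is slim, which is a good reason to look for yourself.

Here is how. Take roughly four million cells of each genotype and break them down with protease. Add a carbon-13 recovery standard, isolate the heparan sulfate by anion exchange, and desalt it. Now add carbon-13 oligosaccharide standards representing several 3-O-sulfated motifs, cut with heparin lyases I and II, and follow with labeled disaccharide standards. Derivatize with 2-aminoacridone and run LC-MS/MS for disaccharides and tetrasaccharides. Please underline tetrasaccharides. That is where many of these sites end up, and ordinary disaccharide analysis never sees them.

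For each species, divide the native peak area by its standard's area and multiply by the amount of standard. Compare the genotypes species by species, then in total. Check your recovery, and look for shifts in N-, 2-O- and 6-O-sulfation. Your conclusion covers what vanished, and anything beyond your panel stays unknown. If you have no instrument, confine yourself to the deleted enzyme's products.

To go further, ask with heparinase whether entry needs heparan sulfate at all. Then try synthetic oligosaccharides, identical except for one 3-O-sulfate, in binding and uptake competition. A difference reveals a preference, though charge could account for it. Blocking with antithrombin merely repeats the original blind spot.

And what if uptake had fallen? Rescue by active enzyme, with none by a catalytically dead version, would show that its products contribute. Even then, the uptake left over might depend on other 3-O-sulfated sites.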